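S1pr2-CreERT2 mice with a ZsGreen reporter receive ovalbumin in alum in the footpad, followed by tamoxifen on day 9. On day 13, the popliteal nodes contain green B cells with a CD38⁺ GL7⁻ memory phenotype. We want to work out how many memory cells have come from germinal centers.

Start with how a cell turns green. The driver acts in germinal center cells, but also in activated cells that become memory directly. The green count is therefore N = G + D, where D, the direct contribution, can roughly equal G. Both routes keep running, so postponing tamoxifen leaves D in the sum.

Counting only switched cells misses over half of G, while antigen bait can favor D. We need another difference, and proliferation supplies one.

With Vav-tTA and Col1a1-tetO-H2B-mCherry crossed in, doxycycline on days 6–12 halts mCherry production. After n divisions, the signal is F = F₀/2ⁿ. Germinal center descendants, having divided at least four times, retain a sixteenth or less, whereas direct memory stays bright. Thus G is approximately the number of green memory cells that are mCherry-low, judged against each animal's bright follicular and dim germinal center cells.

The estimate is approximate because cells can also divide extensively elsewhere. Laboratories disagree on how well this holds, so confirm that your dim fraction carries more somatic mutations.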